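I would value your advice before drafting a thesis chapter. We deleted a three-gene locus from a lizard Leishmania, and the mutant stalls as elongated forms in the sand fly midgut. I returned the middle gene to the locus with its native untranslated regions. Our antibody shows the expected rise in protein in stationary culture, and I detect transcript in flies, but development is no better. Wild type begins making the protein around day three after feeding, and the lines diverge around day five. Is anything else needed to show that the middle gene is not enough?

Yes, you need to see the protein in add-back parasites taken from the fly. Leishmania regulates expression largely after transcription. A construct like yours can behave normally in culture and make RNA in the gut, yet give no detectable protein there. The evidence is qualitative and comes from a single locus, so I cannot say how likely this is for you. Here is how to check.

1. Make an add-back of the intact locus, ideally matching your single-gene line's copy number. Keep the original order and spacing, because genes reassembled from separate constructs may not rescue.
2. Infect flies in parallel with wild type, the deletion and both add-backs.
3. Dissect the relevant midgut region on day three or four, before the lines diverge, and again later while wild type expresses the protein. The early sample lets you look for expression loss that precedes the arrest.
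4. Use immunofluorescence, which suits scarce cells of mixed stages. Stain cultured add-back cells alongside and image everything at identical settings. Sugar medium and gut homogenate cannot replace flies, since they can miss the loss.
5. Set background from gut-derived deletion cells. Assign stages by morphology without viewing the antibody channel, then compare intensity and the fraction of positive cells within each stage.
6. Accept the construct only if gut cells show protein at the expected stage and location, at levels comparable to the rescuing whole-locus line. RNA can help diagnose a failure, but it cannot establish a pass.

If expression is right and the whole locus rescues, write that the middle gene alone is insufficient in this background. If protein is missing from stages that stain in controls, suspect the construct. If your line never reaches an expressing stage, the absence could be either cause or consequence of the stall.

Whenever protein is absent or unmeasured, write that the construct did not rescue and that sufficiency remains unresolved. A differently designed construct could take you further, although unregulated episomal expression can produce misleading phenotypes of its own.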